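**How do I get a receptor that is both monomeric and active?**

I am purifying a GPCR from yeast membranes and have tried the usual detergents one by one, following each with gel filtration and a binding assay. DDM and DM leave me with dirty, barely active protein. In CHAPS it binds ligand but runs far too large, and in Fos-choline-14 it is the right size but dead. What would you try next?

**Best answer:** Put a little CHAPS into your Fos-choline-14. The proportions matter most: start with 0.1% CHAPS, and never let it outweigh the Fos-choline-14 during purification.

The natural instinct is to load up on the gentle detergent and wash out the harsh one. Unfortunately, a four- to fivefold excess of CHAPS gives oligomers or aggregates again. Nor do you need to reach its critical micelle concentration, roughly 0.5%. It is just an additive in micelles formed by the other detergent.

Your base buffer is 50 mM HEPES (pH 7.4), 500 mM NaCl and 1 µM ligand, plus cholesteryl hemisuccinate (CHS) at a tenth of the detergent weight. Suspend membranes at 2 mg/mL protein with 1 mM PMSF, **0.25% Fos-choline-14 and 0.1% CHAPS** (w/v). Give them five minutes at room temperature, then clear for 45 minutes at 100,000 × g. Do both affinity purification and gel filtration in **0.1% of each**, and pool the monomers.

Next, find out what you have. Oligomers can look uniform and bind ligand, so measure the particles by negative-stain EM. For saturation binding, dilute into 0.1% CHAPS with 0.01% CHS, and precipitate with gamma globulin and PEG before filtering. Multiply Bmax in pmol/mg by mass in kDa and divide by a million to estimate the active fraction. Around a tenth would be unsurprising.

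Use mammalian membranes as your affinity reference, because binding in yeast membranes is often ten- to a hundredfold weaker. Finally, reconstitute into nanodiscs and check agonist-driven G protein nucleotide exchange against empty discs.

The recipe rests on the MT1 melatonin receptor and few mixtures, so you may need to tune it. Vary only CHAPS, and settle on the least that keeps your monomer fraction binding.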